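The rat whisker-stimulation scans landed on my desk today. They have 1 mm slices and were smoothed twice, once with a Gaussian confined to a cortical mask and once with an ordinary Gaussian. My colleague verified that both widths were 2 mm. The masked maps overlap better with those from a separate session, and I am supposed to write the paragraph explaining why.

Verified widths don't settle this. Masking removes neighbors, so those maps may simply be less smoothed. I'll filter many unit-variance white noise images on each rat's grid and take the cortical median of 1/output variance as the number of voxels averaged. Then I'll shrink the ordinary kernel until its count matches the masked one, check that real residual variances roughly agree, and rescore, adding unsmoothed maps. If masking still leads, I can argue for anatomy. If they tie, weaker averaging suffices. If neither beats unsmoothed maps, I'll write that masking did less damage.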